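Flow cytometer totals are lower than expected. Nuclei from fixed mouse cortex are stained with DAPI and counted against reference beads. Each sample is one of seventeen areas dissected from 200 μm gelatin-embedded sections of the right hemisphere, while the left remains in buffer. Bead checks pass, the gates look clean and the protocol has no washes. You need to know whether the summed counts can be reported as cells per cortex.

Suspect loss before the cytometer. Sectioning and fine dissection can remove roughly a quarter or more of the nuclei unnoticed, and beads added afterward cannot detect this.

Homogenize each left cortex whole, matching boundaries and white matter treatment, and count it with identical gates. Divide that total by the same animal's regional sum, then multiply each of its areas by this ratio. This assumes symmetric sides and uniform loss. If the left side is unusable, apply about 1.4, labeled as a borrowed estimate. That value is thinly supported, so allow at least 1.25-1.6.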